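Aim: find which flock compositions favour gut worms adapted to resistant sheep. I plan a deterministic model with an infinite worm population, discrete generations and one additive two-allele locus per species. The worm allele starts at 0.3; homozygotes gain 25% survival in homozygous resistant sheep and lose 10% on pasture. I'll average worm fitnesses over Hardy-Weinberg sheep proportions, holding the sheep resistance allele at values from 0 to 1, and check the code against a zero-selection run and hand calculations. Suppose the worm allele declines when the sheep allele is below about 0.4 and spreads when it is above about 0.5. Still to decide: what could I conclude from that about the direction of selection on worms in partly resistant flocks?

The direction of selection depends on whether the benefit inside sheep outweighs the cost on pasture. If the sheep resistance allele has frequency q and heterozygous sheep have an intermediate effect, the average benefit to a homozygous adapted worm is 0.25q. Multiplying survival across the two stages gives a relative fitness of 0.9 × (1 + 0.25q), which equals one at q of about 0.44. Combining benefit and cost additively would give 0.40. The supposed switch therefore sits where the parameters predict.

One concern is the omission of overlapping generations, the larval reservoir and skewed worm burdens. These could considerably alter the speed of adaptation, but the question concerns its direction. A reservoir mainly delays change, and aggregation mainly adds drift and inbreeding. Neither ordinarily reverses selection on an additive allele. To move the threshold substantially, they would have to change the benefit or cost itself, for example by systematically altering the share of larvae entering resistant sheep. That would be a different biological assumption, worth exploring separately, and it does not undermine this calculation.

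A second concern is dependence on the starting frequency of 0.3. With multiplied survival, heterozygous worms break even at q of about 0.42, and adapted homozygotes overtake them at about 0.47. Between those values, a stable polymorphism is expected. This narrow band lies inside the unresolved interval, so outside it the direction holds for any starting frequency between zero and one.

Within the model, selection acts against the adapted worm allele when the sheep resistance allele is below about 0.4 and favours it above about 0.5. Partly resistant flocks can therefore select in either direction, and resistance need not be near fixation to favour adapted worms. The threshold is specific to the assumed 25% benefit and 10% cost, and would rise with a greater cost or smaller benefit.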